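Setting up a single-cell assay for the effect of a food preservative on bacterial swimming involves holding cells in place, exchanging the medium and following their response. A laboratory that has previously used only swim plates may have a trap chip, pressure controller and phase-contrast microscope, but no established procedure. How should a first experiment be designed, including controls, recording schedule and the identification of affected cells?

Start with one strain and one concentration, recording the same cells before, during and after exposure. Choose the dose by watching cells on a slide across a twofold dilution series, taking one that slows them without stopping them all.

Load exponential cells into a BSA-coated chip whose traps leave room to swim. In tight traps, healthy cells can alternate between vigorous motion and long slow spells, mimicking inhibition and recovery. How much depends on the trap, so first film untreated cells for several minutes and plot each one's motion in sliding 5 second windows. Time the medium exchange with dye beforehand, using the lowest pressure that exchanges it within about a minute.

Record 10 second clips at 30 to 50 frames per second, with flow paused. Take one every two minutes through 10 minutes of baseline, 20 of exposure and 20 of washout. Aim for 50 cells per condition on each of three days.

Include these controls:

- A switch to preservative-free medium reveals effects of flow, light and time.
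- Matched pH, solvent and osmolarity isolate the preservative's effect. This matters especially for benzoate and sorbate, whose activity rises as pH falls.
- Fixed cells show what zero swimming looks like.

Divide each cell's speed during exposure by its own baseline. Call it affected if that ratio stays below the mock switch's fifth percentile for two consecutive clips. If untreated cells have slow spells, record for longer than those last, and compare time spent slow and the fraction that stays slow against the mock instead. Score stopped, stuck and escaped cells separately, and treat days as the replicates. Recovery after washout indicates reversible inhibition, but failure to recover does not prove death.

If the traps are too tight for swimming, compare treated and untreated populations in slide chambers.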